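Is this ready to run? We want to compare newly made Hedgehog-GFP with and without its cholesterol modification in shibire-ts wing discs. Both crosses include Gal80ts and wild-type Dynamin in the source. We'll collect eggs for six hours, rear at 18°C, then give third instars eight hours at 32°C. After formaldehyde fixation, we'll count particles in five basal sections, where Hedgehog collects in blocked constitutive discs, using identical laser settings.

One choice rests on an experiment with a different order of events. You are looking where material ends up when supply comes first and the blockade later, although you will start both at once. An earlier supply leaves a reservoir that may relocate during the blockade, and it raises the total load. Either could create a deposit that new material alone would never form.

The reservoir in constitutive discs is their standing gradient. Yours will have none, so those five sections could look sparse in both genotypes. You would underestimate both proteins and might conclude that cholesterol makes little difference.

Change the imaging before you start. The basal membrane buildup goes with constitutive expression, and is a poor guide to protein induced with the block. Newly made, cholesterol-modified Hedgehog forms separate puncta, more of them apical, though some are basolateral. The form without cholesterol gathers along apical surfaces and in the lumen.

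Replace the five sections with complete stacks at about 0.5 µm spacing, making sure that they cross the lumen, and inspect XZ projections before choosing planes to show. Count particles only for the modified form, because the other is too continuous to count reliably and is better described by its distribution. Add uninduced discs for setting thresholds, along with unblocked and constitutive controls.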